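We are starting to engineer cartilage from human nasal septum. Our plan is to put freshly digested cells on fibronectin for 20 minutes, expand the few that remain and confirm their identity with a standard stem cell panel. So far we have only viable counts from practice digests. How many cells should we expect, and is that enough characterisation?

Expect about half to remain, far more than articular rates or progenitor markers imply. Budget for 0.55 times viable input, allowing 35–70%.

Your panel cannot show enrichment, because cultured attached, unattached and unsorted cells become similarly positive. They also grow comparably, and attachment has shown no matrix benefit over unsorted cells. Keep all three and compare three-dimensional matrix, collagens I and II, and bone, fat and cartilage differentiation at the same passage. Collagen findings conflict, as do those on unattached cells' multipotency. Laboratories get mixed results, so verify this across your donors.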